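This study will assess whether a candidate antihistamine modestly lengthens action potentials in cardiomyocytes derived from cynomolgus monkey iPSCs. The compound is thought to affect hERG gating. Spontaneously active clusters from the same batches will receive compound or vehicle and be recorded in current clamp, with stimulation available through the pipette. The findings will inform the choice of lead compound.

A quick verdict from paced beats alone could wrongly clear the compound. Stimuli may pre-empt a treatment difference in late-diastolic voltage, while rapid trains lose the most prolonged clusters.

We will therefore test two primary endpoints, spontaneous APD90 and paced APD90, each at α = 0.025. Spontaneous data will come from 1–2 minutes recorded before stimulation, without holding current. Paced data will follow about a minute at 1 Hz, or the slowest rate controlling both groups. Lower rates will be added where attainable. Results at 2–4 Hz will be secondary and accompanied by capture fractions.

Each value will average at least ten consecutive stable beats. In both modes we will also analyse take-off potential, maximum diastolic potential, maximum upstroke velocity, APD20 and cycle length.

Prolongation limited to spontaneous beats will be checked against rate, using overlapping cycle lengths if treated clusters beat more slowly. A slower upstroke, longer APD20 and depolarised take-off that resolves with pacing will suggest a diastolic origin. Masking is not established for this species or compound, so we will report the treatment effects from both modes side by side.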